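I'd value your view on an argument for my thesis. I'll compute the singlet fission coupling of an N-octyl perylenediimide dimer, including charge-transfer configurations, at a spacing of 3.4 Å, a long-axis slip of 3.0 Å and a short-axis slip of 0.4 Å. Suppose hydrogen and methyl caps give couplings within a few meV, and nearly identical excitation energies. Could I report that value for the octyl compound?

Your argument rests on agreement between two reduced models that omit the same region of space. If something there affects the neighbouring molecule, both will miss it equally, and they will agree however wrong they are.

At your slips, hydrogens farther along the chain are likely to lie over the partner's π carbons. Neither cap reaches that far, so you could be declaring convergence on a number that is substantially too small or too large.

Chains in this position can alter the coupling as much as twofold, probably through those contacts, while leaving excitation energies almost untouched. Find the contacting atoms in the intact dimer and retain the chain through them, with ethyl as the minimum. Preserve its crystal orientation, the slips and the spacing. Then compare with full octyl at one affordable level, and extend the cap until those two couplings agree.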